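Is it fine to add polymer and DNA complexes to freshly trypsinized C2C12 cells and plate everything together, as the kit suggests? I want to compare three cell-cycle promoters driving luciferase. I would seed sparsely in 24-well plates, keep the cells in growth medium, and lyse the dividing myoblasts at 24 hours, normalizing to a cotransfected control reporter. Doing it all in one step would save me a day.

Yes, that suits your assay. Suspension transfection with a polymer is a concern when myoblasts must go on to fuse, because it can leave only a few small, weakly expressing myotubes. For that kind of work, you would start with attached, nearly confluent cells.

You are lysing dividing myoblasts after a day in growth medium, so fusion has no bearing on your readout. Follow the kit, treat all three promoter constructs alike, and compare their normalized luciferase signals as planned.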